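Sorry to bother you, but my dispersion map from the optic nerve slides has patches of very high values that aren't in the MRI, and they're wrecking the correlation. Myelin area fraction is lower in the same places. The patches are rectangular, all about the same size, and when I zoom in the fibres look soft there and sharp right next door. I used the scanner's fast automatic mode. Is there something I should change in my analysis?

Those patches are almost certainly out-of-focus scanner tiles, so the fix is to rescan. Blur erases the fine edges used to estimate orientation, which inflates dispersion, and weakens thin myelin profiles until they miss your threshold. Fast modes usually sample too few focus points to follow an uneven section.

To confirm, put one affected area under an ordinary microscope. If the fibres come into focus, the tissue is fine. Clean the coverslip and rescan with dense focus points placed on the nerve itself, or with autofocus on every tile. If patches remain, try five to seven planes about 1 µm apart with extended focus. If you can't focus by hand either, look for lifted tissue or bad mountant, and replace the coverslip or use a neighbouring section. Test one slide first, then use the same settings throughout.

If rescanning is impossible, calculate a sharpness score per tile, such as variance of the Laplacian, and mask the blurred tiles in both the dispersion and myelin maps. Choose the cutoff without looking at the MRI, drop voxels that lose much of their area, and report how much you excluded. Sharpening won't reliably recover the measurements.

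Run that sharpness check on the apparently good slides too, because milder blur can bias values without making obvious patches.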